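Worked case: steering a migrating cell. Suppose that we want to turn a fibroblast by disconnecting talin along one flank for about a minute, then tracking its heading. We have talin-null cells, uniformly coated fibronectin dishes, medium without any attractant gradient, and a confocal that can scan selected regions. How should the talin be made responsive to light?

An outside directional cue might seem the chief hazard, but both coating and medium are uniform. More demanding is the short interval in which a stressed connection has to open. A brief intervention tests nothing if the tool fails to act within it. Should talin stay joined, the cell would carry straight on, and we might decide that local adhesion loss cannot steer it.

It is natural to imagine that tension would snap a photocleavable insert apart. Yet in talin, PhoCl and PhoCl2c bring about no collapse under sustained 405 nm light near 1,000 mW/cm², an exposure that may itself damage adhesions. The failure has no established explanation.

The working choice is AsLOV2-Zdk2, a binding pair that lasts minutes under talin's loads until illuminated. Divide talin after residue 447, attach mCherry–AsLOV2 to the head and Zdk2–YPet to the rod, and verify migration in the dark. Select V416L, since faster-rebinding forms can reconnect between pulses. Scan the flank repeatedly at 458 nm, beginning around 3 mW/cm², while imaging at 514 and 561 nm. Confirm that the colors separate there, and compare turning with that of identically scanned cells carrying light-insensitive AsLOV2.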